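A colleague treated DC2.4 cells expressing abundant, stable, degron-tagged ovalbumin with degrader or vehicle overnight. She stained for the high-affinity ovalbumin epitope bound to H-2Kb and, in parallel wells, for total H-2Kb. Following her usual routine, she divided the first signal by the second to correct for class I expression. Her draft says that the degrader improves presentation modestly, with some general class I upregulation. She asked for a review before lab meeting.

Surface class I can be limited by peptide supply, because these molecules need peptides to leave the endoplasmic reticulum efficiently and remain stable. Destroying a large ovalbumin pool can therefore add H-2Kb complexes to the surface. Her denominator may be part of the response, and dividing by it shrinks the induction by the total's own fold increase.

She should drop the ratio, subtract the fluorescence of stained antigen-free cells from the epitope signal, and calculate the degrader-dependent percentage as 100 × (1 − vehicle/treated). Total H-2Kb should be reported separately.

Her claim of general upregulation needs testing. She should measure ovalbumin, the complex, H-2Kb and H-2Db with and without degrader in expressing, parental and untagged-ovalbumin cells. A rise confined to H-2Kb in cells with degradable antigen supports increased peptide supply, whereas a rise in parental cells indicates an antigen-independent drug effect.

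She should also sample from 30 minutes to a day, since presentation can peak near two hours. Evidence for rising totals is limited to one macrophage line, so her own controls must decide.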